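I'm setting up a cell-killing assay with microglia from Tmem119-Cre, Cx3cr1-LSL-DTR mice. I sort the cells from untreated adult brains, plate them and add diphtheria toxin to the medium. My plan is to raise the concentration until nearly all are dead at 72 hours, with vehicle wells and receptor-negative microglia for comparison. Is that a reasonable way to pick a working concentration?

Yes, it is. Simple escalation misleads when these mice receive toxin systemically, because lung interstitial macrophages express both driver genes and are killed at about a tenth of the dose that reduces microglia. That situation calls for an organ-wide expression screen, low doses and early harvests.

Your toxin reaches only sorted brain cells in a dish, so no peripheral population is exposed. Run the concentration series as planned, divide viable counts by those in vehicle wells, and choose the lowest concentration that gives the killing you need while sparing receptor-negative cells.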